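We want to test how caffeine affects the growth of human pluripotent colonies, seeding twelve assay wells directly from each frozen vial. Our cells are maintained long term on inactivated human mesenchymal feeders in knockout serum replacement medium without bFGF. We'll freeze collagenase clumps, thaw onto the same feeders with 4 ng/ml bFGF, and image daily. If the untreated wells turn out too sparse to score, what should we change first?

Look at the steps that are there because they are supposed to help. Such steps tend to escape troubleshooting, yet their reputation was earned under particular conditions, and elsewhere they may do harm. You have two of them, keeping the colonies in pieces and supplementing the thaw. Both are likely to thin out your control wells, and you could end up abandoning a workable assay in the belief that one vial cannot seed a plate.

On human mesenchymal feeders, added bFGF reduces recovery. Even without freezing, your dose can cost embryonic lines over half of the colonies that single cells would otherwise form. Also, cells frozen singly after Accutase give more colonies than collagenase clumps, without ROCK inhibitor. That may be because they are far more numerous and DMSO penetrates them evenly. I can't give you a reliable size for that improvement.

So drop the bFGF for the whole recovery, and change the harvest. Use 1 ml of Accutase per six-well culture well at 37°C until the colonies disperse, around nine minutes. Add 4 ml of medium, strain, spin for five minutes at 200 × g, and freeze one well per vial. Before introducing caffeine, thaw matched clump and single-cell vials into triplicate wells, compare undifferentiated colonies at about day 12, and check the recovered cells' markers and karyotype.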